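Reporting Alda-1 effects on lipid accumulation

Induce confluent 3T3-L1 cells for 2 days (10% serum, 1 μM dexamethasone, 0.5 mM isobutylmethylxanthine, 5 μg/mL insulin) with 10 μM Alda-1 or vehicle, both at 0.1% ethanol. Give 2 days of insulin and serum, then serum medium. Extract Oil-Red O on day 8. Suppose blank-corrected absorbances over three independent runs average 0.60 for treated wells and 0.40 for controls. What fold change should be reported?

Let's follow the lipid from the medium to the absorbance. During induction, the cells commit to becoming adipocytes, and over the following days they turn glucose and serum fatty acids into triglyceride. Ethanol enters at that first step, and 0.1% is about 17 mM, so we should ask whether it shifts differentiation. It might slightly, but both groups receive the same amount, so our baseline already includes it. To create the difference, it would have to act very differently when Alda-1 is present. Alda-1 does activate ALDH2, which clears acetaldehyde, but these cells oxidise little ethanol compared with liver, and the exposure is brief. That is a poor candidate for a 50% increase.

Next, the triglyceride sits in droplets until day 8. Some is hydrolysed and released, but that is part of the net accumulation we want to measure. We could lose fat-laden cells during medium changes and washes, though it would take about a third of the control lipid being selectively lost to produce this gap. We would see that as peeling monolayers, and fatter cells tend to detach more readily, which would work against the effect.

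Finally, Oil-Red O partitions into the droplets, we wash away the excess, and we extract what remains. Some dye clings to plastic and other cell material, and any that the blank misses adds about equally to both groups, pulling the ratio slightly towards one. Alda-1 itself is long gone and contributes no colour, and readings of 0.40 and 0.60 sit comfortably within a reader's linear range.

So we divide 0.60 by 0.40 and report a 1.5-fold increase, or 50% more Oil-Red O signal than vehicle, with the spread across the three runs. We describe it as neutral lipid accumulation per well on day 8 after 10 μM Alda-1 during induction.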